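A fly geneticist would naturally assume that a transposon has left no damage if PCR across its former site gives a normal band. Yet such a fly can lack detectable protein, possibly owing to a small regulatory lesion farther away. Comparing protein staining with controls finds mutants that sizing rejects.

Whenever size is made the sole qualification, real cases of unremarkable size are lost. The following example comes from decontamination testing.

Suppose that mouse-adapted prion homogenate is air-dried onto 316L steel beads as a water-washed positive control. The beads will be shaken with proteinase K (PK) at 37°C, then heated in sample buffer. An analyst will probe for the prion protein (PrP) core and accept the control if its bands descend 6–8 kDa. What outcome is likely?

The analyst, like the geneticist, relies on a size change to reveal an abnormality. The resemblance is only one of logic, and the protein's behaviour has to be known separately: PrP digested on steel can remain at its undigested position with reduced intensity. A valid control may thus be rejected, and contaminated test beads overlooked.

Acceptance should rest on survival instead. Coat uninfected beads in parallel, and run both types with and without 25 µg/mL PK for 30 minutes, alongside free homogenates to verify digestion. Both bead types should show clear PrP beforehand. When PK removes it from uninfected beads but leaves it on infected ones, the control is positive, whether the bands descend or stay put.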